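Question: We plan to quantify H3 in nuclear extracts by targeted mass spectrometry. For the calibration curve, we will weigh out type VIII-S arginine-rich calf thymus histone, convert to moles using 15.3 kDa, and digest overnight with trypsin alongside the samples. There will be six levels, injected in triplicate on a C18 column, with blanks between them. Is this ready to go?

Best answer: Look at where your calibrant gets its value. You measure something that many substances contribute to, then assign all of it to one. This errs upward, especially when the chosen substance is scarce. People engineering sugar chains in plants meet the problem when they count every chain that stops binding a probe as finished product, although incomplete chains fail to bind as well.

Your balance is as undiscriminating as that probe. Other histones add weight without adding H3 peptides, so each standard will give too little signal for its nominal concentration, and every extract will read too high. The curve can be perfectly linear and the blanks clean.

Despite its traditional description, VIII-S consists mostly of H4 and H2 variants. H3 is a minor component, so replace the calibrant with recombinant or individually purified H3.

You can keep the powder as a reference mixture, labelled "mixed core histones" with its mass concentration and lot. The composition evidence is from a single laboratory, so profile each lot by LC-MS/MS, pooling variants into families and counting shared peptides once. Don't take low H3 for a failed digest. Because its short tryptic peptides can be missed, cross-check by quantitative immunoblot before assigning any H3 molarity.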